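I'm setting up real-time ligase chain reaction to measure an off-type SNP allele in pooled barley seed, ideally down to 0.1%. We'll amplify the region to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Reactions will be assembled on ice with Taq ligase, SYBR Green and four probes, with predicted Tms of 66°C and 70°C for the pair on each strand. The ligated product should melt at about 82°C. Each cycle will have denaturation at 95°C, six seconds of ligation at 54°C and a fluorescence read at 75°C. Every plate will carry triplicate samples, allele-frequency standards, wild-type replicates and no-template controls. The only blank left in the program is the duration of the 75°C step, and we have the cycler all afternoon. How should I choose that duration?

Taq ligase is still active at 75°C, so your read is only a passive measurement if the probes have left their templates. Predicted Tms of 66°C and 70°C don't guarantee that. Melting is gradual, and magnesium, SYBR Green and stacking across the nick can all make binding stronger than predicted. A pair that binds briefly can be sealed into a product that is stable at 75°C and becomes a template in the next cycle. With only six seconds at 54°C, a routine 30-second read could supply a meaningful share of your ligation.

That could help or hurt. Near their melting point, matched probes should be favored over mismatched ones, and the short probe duplexes responsible for template-independent joining should be largely apart. Extra time might therefore add mostly correct product. But once a wrong ligation has occurred, its product amplifies as well as the real allele, and if six seconds already completes the correct ligations, a longer hold mainly adds opportunities for error. I expect some ligation during the read, but I can't confidently predict its effect on detection at 0.1%.

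Carryover from the PCR worries me much less. Surviving polymerase has essentially no dNTPs after cleanup, while inactivation and 200-fold dilution should protect your probes and their 5′ phosphates from the cleanup enzymes. Assembly on ice limits early ligation. The product should also remain mostly double-stranded seven degrees below its melting point, and dye binding is fast, so the optics alone call for only a brief hold.

Since you have the afternoon, choose the duration by comparing three runs: the shortest read the cycler allows, roughly 20 seconds and roughly 45 seconds. Use the same diluted templates and your planned standards and controls, keeping everything else fixed. Pick the hold that gives the clearest gap in threshold cycle between the 0.1% standard and the wild-type replicates, relative to their scatter. An earlier signal is no improvement if wild type moves up just as much. If the runs are indistinguishable, take the shortest. Then keep the cycler and scan settings fixed, since acquisition time also counts as time at 75°C.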